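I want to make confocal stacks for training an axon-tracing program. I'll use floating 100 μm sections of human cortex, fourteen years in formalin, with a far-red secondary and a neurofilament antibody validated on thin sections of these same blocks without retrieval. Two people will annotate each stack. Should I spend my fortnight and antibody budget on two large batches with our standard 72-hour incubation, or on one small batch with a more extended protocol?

Best answer: Most people would fear that formalin has ruined the epitope, but your thin sections rule that out.

What they don't test is distance. A reagent proven on exposed material may never reach the same target when it is buried, and the target then appears to be missing. Antibodies that neutralize detergent-stripped hepatitis E virus can seem inactive against particles still enclosed in membrane.

Your covering is tens of micrometers of fixed cortex, which probably slows or exhausts the antibody. Axons could fade toward the middle, and your program would learn false endings.

Choose the small batch, and spend the antibody on repeat doses, which often rescue deep labeling without clearing or retrieval. Give 18–24 hours of ultraviolet light first to reduce autofluorescence. After permeabilizing and blocking, run three 72-hour rounds of fresh primary at about 1:250, shaking at 4 °C, then two two-hour rounds of fresh secondary. Check that axons continue through the midplane before anyone annotates.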